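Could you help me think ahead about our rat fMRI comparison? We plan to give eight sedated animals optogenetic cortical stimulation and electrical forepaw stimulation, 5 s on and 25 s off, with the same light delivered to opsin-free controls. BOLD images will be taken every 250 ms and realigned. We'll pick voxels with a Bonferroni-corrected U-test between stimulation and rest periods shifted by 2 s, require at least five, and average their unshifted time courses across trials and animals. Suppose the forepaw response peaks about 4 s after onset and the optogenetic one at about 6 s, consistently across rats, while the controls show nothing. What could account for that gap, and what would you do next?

The first thing I would consider is whether the 2 s shift builds a delay into the result. It makes the selection window run from 2 to 7 s after onset, which contains both peaks and is identical for both stimuli. Any preference for voxels matching that window would tend to pull the two responses together. Since you then average unshifted data, the shift adds no time to either curve. It is not a credible source of a consistent 2 s gap, which spans eight images.

The silent opsin-free controls also argue against light or heating artefacts, leaving neural and vascular explanations. Forepaw responses often adapt during a train, concentrating activity near onset, so BOLD can peak before stimulation ends. Direct optogenetic drive may sustain or build activity throughout the 5 s, moving the peak later. It also bypasses the normal thalamic input and recruits a different mix of layers and cell types, which could change how quickly vessels dilate.

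I would treat the gap as real and next record local field potentials and multiunit activity, or calcium signals, at the activated site under both stimuli and the same sedation. Convolve each activity time course with one common haemodynamic response function. If that reproduces the 4 and 6 s peaks, the timing of neural activity is enough to explain the gap. If it does not, investigate differences in neurovascular coupling between the stimuli.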